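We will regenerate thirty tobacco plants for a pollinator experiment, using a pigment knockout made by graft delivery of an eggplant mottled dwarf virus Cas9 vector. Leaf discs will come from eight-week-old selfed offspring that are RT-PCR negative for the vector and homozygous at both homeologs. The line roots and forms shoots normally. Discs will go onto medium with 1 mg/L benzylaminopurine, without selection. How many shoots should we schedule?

One might fear that the knockout impairs growth in culture, but this line regenerates normally.

The plan does resemble one in which regeneration skews a mixed population. That requires cells that differ, with one kind outgrowing the other. During the original delivery, even with tobacco as rootstock under an inoculated N. benthamiana scion, which edits about three times better than the reverse, edited plants emerge at only about half the leaf frequency. Uninfected cells apparently have the advantage.

These offspring, however, carry inherited edits in every cell and no vector. Whichever cell makes a shoot, it makes a knockout, so no doubling is needed.

1. Start enough discs for thirty shoots, plus your usual allowance for culture losses.
2. Allow four to six weeks for shoots.
3. Root them without hormone for about three weeks.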